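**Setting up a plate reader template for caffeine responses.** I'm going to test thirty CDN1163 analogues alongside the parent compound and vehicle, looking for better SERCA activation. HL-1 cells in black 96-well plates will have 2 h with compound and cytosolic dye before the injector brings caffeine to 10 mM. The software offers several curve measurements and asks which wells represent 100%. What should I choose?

**Best answer:** Choosing a compound as 100% makes its entire behaviour your definition of success. Should part of its signal come from an unwanted activity, improving on that score can mean improving the unwanted activity.

In your assay, fuller stores make the trace taller, while slower Ca²⁺ extrusion makes it wider and perhaps somewhat taller too. Pick area relative to the parent, and an analogue that sheds an effect on extrusion will look like a step backwards.

Your parent does appear to have such an effect. Expect CDN1163 to increase amplitude while pushing half-decay from about 3 s towards 50 s with dose. The Na⁺/Ca²⁺ exchanger is a suspect, though unproven. Some other activators hold at 3–5 s, and your analogues could go either way.

Assign 100% to same-plate vehicle, and select two outputs for every well: peak minus baseline, and time from peak to half amplitude. Collect 10 s of baseline, then read every 2 s or faster for up to three minutes. Plot both outputs against dose. Twice the vehicle half-decay is a sensible, unvalidated flag for off-target slowing, so rank the analogues by amplitude at doses below it.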